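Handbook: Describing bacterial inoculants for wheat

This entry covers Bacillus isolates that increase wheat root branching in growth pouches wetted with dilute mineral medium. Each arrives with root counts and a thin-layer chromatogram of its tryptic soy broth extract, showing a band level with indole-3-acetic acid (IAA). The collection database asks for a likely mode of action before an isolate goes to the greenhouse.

1. Culture every isolate in both pouch medium and broth, each with and without 10 mM tryptophan, beside uninoculated controls. Trichoderma fungi can produce IAA in broth yet show none in plant medium where they stimulate roots. Whether your bacteria behave likewise needs this direct check.
2. Confirm growth, because a failed culture says little. Record any carbon source added to replace root exudates.
3. Extract supernatants at pH 3 with ethyl acetate in the dark, since IAA is light sensitive. Process spiked medium too, to reveal losses.
4. Separate concentrates beside IAA on silica in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Apply van Urk and Salkowski reagents (1:3) and heat for seven minutes at 90°C. Demand matching position, matching colour and strengthening with tryptophan, because different compounds can migrate together.
5. Test extracts on DR5::GUS auxin reporter seedlings for 24 hours against solvent and IAA, as a convincing band can be inactive.
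6. Enter broth-only positives as "auxin producer, unconfirmed under pouch conditions". Trace or root-induced production remains possible.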